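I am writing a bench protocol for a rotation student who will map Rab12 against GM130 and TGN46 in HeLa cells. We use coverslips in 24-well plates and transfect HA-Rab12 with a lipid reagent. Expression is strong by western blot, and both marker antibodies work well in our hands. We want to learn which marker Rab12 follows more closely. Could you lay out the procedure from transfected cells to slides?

Build the protocol around a short digitonin treatment ahead of fixation. Strong expression leaves much Rab12 free in the cytosol, with HA on either end. A routine fix-then-permeabilize procedure crosslinks this material into a glow that can hide the Golgi altogether. Dilute digitonin lets it out through the plasma membrane while leaving internal membranes largely whole.

Have the student start roughly 24 hours after transfection and pipette softly against the well wall.

1. Cool 1× and 5× acetate buffer. The 1× contains 2 mM magnesium acetate, 110 mM potassium acetate and 20 mM HEPES, pH 7.2.
2. Remove the medium and wash twice with 1×.
3. With the plate on ice, add 1× containing 40 µg/mL digitonin and wait 5 minutes.
4. Exchange into plain 1×, then 5× for 5 minutes, then back into 1×.
5. Now add 4% paraformaldehyde for 15 minutes, and wash it off with PBS.
6. Block with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine in PBS for 30 minutes.
7. Label with anti-HA and one marker antibody, wash, add secondaries, wash and mount.

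Treat the first plate as a pilot, because the supporting evidence is qualitative and labs differ in their results. An unextracted well shows whether the treatment helps, and if that well already resolves the Golgi, you can skip extraction. An untransfected well should lack HA signal. A well expressing soluble GFP should lose its cytoplasmic fluorescence.

Raise the digitonin dose or time if GFP persists, and lower it if cells come off or markers lose their shape. The benefit of the 5× wash is unproven, so substitute 1× if Rab12 disappears. Your marker comparison will apply to the retained protein only, and Rab12 may have other locations too.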